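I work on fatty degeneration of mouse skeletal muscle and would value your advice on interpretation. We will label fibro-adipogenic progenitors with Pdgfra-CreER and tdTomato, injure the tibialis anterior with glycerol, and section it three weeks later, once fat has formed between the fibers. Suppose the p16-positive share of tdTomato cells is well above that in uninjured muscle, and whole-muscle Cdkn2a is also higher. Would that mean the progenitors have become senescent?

A heritable reporter tells you where a cell came from, whatever it has since become. Your labeled population will include both progenitors and the adipocytes they produced, and whole-muscle qPCR cannot assign a transcript to either. That result would show increased p16 in the lineage, with its source still open.

In mouse marrow made fatty by repeated mechanical injury, the signal can sit mainly in reporter-bearing adipocytes. For muscle, treat that as a risk and check it directly.

Stain injured and uninjured sections for p16 with perilipin and a marker of current progenitor identity, here PDGFRα protein. Count labeled adipocytes separately from labeled PDGFRα-positive cells that lack perilipin, trying z-stacks where nuclei are hard to place. Then recalculate the p16-positive share without adipocytes.

If the difference is gone, describe it as adipocyte-associated. If both populations show it, give both values. Conclude that the progenitors are senescent only when their own fraction rises and a marker of arrest or DNA damage points the same way.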